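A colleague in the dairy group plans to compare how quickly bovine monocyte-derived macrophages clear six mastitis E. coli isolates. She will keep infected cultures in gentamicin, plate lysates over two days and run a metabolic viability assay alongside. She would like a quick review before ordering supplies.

Plating only lysates under gentamicin makes escape look like killing. Some adherent-invasive E. coli leave THP-1 macrophages alive despite normal viability readings, which is reason to check bovine cells.

While counts are dropping fastest, she should wash, allow two antibiotic-free hours, and plate each well's supernatant and lysate. She should also plate each isolate's macrophage-free supernatant before and after two hours at 37 °C, since optical density misses early growth, and shorten the window if counts rise. Any isolate with a large supernatant share stays off her cleared list.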